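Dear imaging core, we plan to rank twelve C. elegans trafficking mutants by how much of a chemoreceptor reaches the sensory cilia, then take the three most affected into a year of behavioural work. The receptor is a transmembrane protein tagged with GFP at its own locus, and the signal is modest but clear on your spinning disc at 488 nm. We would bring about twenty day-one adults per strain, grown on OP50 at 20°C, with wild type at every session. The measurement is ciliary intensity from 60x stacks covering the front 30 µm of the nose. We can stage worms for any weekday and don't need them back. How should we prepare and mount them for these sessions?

Your signal is modest, the cilia are tiny, and a year of work depends on the ranking, so I want still noses and a preparation that treats every strain alike. Fixation would simplify scheduling, but it can dim GFP and distort membranes, and you can bring live animals on any weekday.

That leaves the choice of immobiliser. Azide stills worms by poisoning respiration, which also stalls ciliary transport and may acidify cells enough to dim GFP. Those effects could differ among trafficking mutants, so I would avoid it. Beads alone avoid drugs, but tend to leave the nose twitching, and the compression varies.

Levamisole contracts muscle through acetylcholine receptors and should leave ciliary transport running. It can shorten the nose slightly, but your 30 µm field should still contain the cilia. A trafficking mutant might deliver fewer levamisole receptors and paralyse slowly, although a generous dose should cover most such cases, and movement would be obvious.

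The buffer also removes food, and chemoreceptor levels can respond to starvation. I expect little change over minutes, so this only argues against holding worms in a tube all morning. Carried-over OP50 adds background, which a brief crawl on bare agar reduces. Gut autofluorescence lies well behind your field. The pad can dry and squeeze the animals, but that should be minor on a fresh, briefly used slide.

I would pick L4s the day before, keep them well fed at 20°C, and mount about ten adults at a time in 10 mM levamisole in M9, on fresh 5% agarose pads under a number 1.5 coverslip. Allow ten minutes for paralysis and finish within thirty minutes of mounting, using fixed settings and expressing intensity relative to that session's wild type. My two precautions would be to shuffle strain order between sessions and to find cilia with transmitted light as far as possible, sparing the GFP. I am confident this ordinary preparation will separate strong defects, though closely matched mutants may swap places.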